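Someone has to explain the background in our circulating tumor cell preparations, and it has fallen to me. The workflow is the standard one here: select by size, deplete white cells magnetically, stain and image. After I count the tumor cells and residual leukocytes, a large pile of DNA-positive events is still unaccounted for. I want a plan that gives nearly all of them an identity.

First I must stain for bare nuclei with fluorescent concanavalin A, scoring those positive for it and negative for tumor and lineage markers. They can make up around half the background, far above erythroblasts, and more surface antibodies would never reveal them. Isolated nuclei and intact cells will fix my cutoff. Counting CD45/CD16 leukocytes, glycophorin A erythroblasts and CD41-rimmed megakaryocytes as well may take me past 90% identified. Since those estimates are tentative, I will calculate my own coverage and make sure the scored nuclei look bare in brightfield.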